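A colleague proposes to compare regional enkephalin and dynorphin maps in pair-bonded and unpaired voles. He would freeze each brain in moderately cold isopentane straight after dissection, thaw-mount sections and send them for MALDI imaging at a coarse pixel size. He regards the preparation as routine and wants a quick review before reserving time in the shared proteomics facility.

I would add a heating step. Rat brain frozen in −20 °C isopentane and thaw-mounted gives, for many intact neuropeptides, just a half to a sixth of the heat-stabilized signal, even with only a minute's delay. My money is on peptidases working after death, and I'd bet voles are no different. Before buying equipment, he should compare heated and unheated hemispheres for stronger parents, weaker fragments and sound anatomy. If the facility already has a stabilizer, he should take every fresh brain to 95 °C and freeze it afterward.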